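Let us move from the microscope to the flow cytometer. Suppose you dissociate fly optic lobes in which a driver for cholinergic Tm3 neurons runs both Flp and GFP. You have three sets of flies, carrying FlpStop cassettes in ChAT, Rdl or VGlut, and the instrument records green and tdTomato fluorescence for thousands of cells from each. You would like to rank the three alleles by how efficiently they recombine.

The usual approach is to gate on green and call the red percentage the recombination rate, but that assumes every flipped cassette can shine. A reporter inside a gene that the cell keeps off may stay entirely dark, despite having its own UAS. Collecting more events cannot correct that.

So predict each allele first. Tm3 uses acetylcholine, so ChAT should label well. Rdl encodes a GABA receptor, which cholinergic cells can express, so check the transcript data. VGlut specifies a transmitter that Tm3 does not use, so expect little or nothing.

Then cross the VGlut allele to nSyb-GAL4 with UAS-Flp, and run your Tm3 driver with an allele known to label those cells. If both give red cells, a dark VGlut sample reflects that locus in that cell type. Report double-positive events over green events only as a lower bound on inversion.

The silencing explanation rests on little evidence, and the cassette might instead fail to flip there. To find out, sort the dark green cells and run orientation-specific PCR.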